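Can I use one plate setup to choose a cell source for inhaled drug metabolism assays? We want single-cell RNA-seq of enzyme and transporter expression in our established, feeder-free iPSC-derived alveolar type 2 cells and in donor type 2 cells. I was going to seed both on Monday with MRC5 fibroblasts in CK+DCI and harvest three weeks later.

Give MRC5 only to the donor cells. Within seven days, those fibroblasts reduce SFTPC in iPSC-derived cells and shift some toward a KRT17-positive transitional identity, so you could reject a useful model because of your setup. Seed donor organoids about 21 days ahead, then plate the faster iPSC-derived cells feeder-free about 7 days ahead. Use CK+DCI throughout and capture together at similar confluence, noting that feeders and duration differ. This isn't established across lines, so first check growth rates, SFTPC and KRT17 in a pilot with and without MRC5.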